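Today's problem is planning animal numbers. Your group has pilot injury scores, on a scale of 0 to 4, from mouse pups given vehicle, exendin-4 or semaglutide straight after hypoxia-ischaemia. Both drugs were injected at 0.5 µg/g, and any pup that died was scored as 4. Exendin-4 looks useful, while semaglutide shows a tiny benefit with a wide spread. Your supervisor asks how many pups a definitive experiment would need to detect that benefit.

You could put that difference into a power calculator, but you might be planning a huge experiment around a harmful dose. Injured pups can become hypoglycaemic within half an hour of this much semaglutide and stay so for a day, while tolerating the same dose of exendin-4. Low glucose aggravates the lesion and can kill, so your small average may be benefit and harm cancelling out.

Begin by tabulating deaths and showing survivors' scores beside the full data. Then run a fresh pilot in injured pups, reading blood glucose at baseline, 30 minutes, 2 hours and 24 hours. Include vehicle, the old dose and a single 0.25 µg/g dose, each with and without oral glucose at 2 mg/g. Give more glucose if readings remain low.

Only when a regimen gives normal glucose and no excess deaths should you use its variance, with the smallest worthwhile effect, to calculate numbers. The evidence for masking is thin, which is why you include those controls. If glucose never drops, turn to exposure, timing and power.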